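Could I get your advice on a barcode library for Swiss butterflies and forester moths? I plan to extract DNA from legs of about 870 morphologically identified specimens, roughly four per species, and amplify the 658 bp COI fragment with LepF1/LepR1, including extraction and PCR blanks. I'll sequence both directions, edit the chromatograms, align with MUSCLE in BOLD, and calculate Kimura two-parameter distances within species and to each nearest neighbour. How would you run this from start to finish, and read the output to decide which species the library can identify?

I'd start by choosing each species' specimens from different regions, such as the Jura, Plateau, Alps and Ticino, since four neighbours would understate variation. I'd keep photographed vouchers, extract and amplify with the blanks, and retry failures with shorter overlapping amplicons. Then I'd assemble both reads, trim primers and retain clean sequences of at least 500 bp.

Could the automated alignment distort my distances? A misplaced gap could matter between close relatives, where seven false differences add about 1%. But this COI fragment is protein coding and essentially constant in length across these insects, so MUSCLE has little to get wrong. Translating with the invertebrate mitochondrial code and inspecting any gaps or stops will expose editing errors and obvious pseudogenes. A database search will also reveal any Wolbachia sequence amplified by mistake.

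I'd give more weight to young or hybridising species sharing mitochondria, as can happen in Erebia, Pyrgus and the blues. That will probably affect a minority, and it is something this design can reveal. I'd recheck conflicting vouchers, dissecting genitalia where needed, especially in foresters, and add specimens for close pairs.

So I'd go ahead as planned. In BOLD, I'd calculate K2P distances with pairwise deletion, plot each species' maximum internal distance against its minimum nearest-neighbour distance, and inspect a neighbour-joining tree and BIN assignments. I'd call a species identifiable when it forms an exclusive cluster and the neighbour distance exceeds the internal one, without imposing a 2% threshold. Deeply split species can still be identified if every cluster is unique to them. Species with shared or intermingled haplotypes get identified only to their group, while singletons and gaps of a base or two remain provisional. I'd expect most species, roughly 85–95%, to be identifiable.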